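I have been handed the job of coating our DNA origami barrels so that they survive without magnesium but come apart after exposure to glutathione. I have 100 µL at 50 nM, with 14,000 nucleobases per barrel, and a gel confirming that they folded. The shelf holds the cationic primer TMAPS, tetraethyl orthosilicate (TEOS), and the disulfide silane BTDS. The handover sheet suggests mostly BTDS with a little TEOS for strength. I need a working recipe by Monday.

First, I will cross out the TEOS. At one TEOS to five BTDS, about 91% of their silicon would come from BTDS, which carries two silicon atoms. That sounds safely cleavable, but it only describes what goes into the tube. TEOS probably lays down a permanent network before much of the bulky BTDS joins in, and I could end up with a shell that glutathione cannot open.

Without TEOS, growth will be slow. The usual 15-fold excess and six hours will not do, so I need much more precursor and several days.

Moles of silane equal origami concentration × volume × nucleobases per origami × molar excess. My sample contains 50 nM × 100 µL × 14,000, or 70 nmol of nucleobases. I will prime with a sixfold excess of TMAPS, which is 420 nmol. Then I will add undiluted BTDS at 125-fold excess, which is 8.75 µmol, and rotate for four days.

On Friday I will split the product and incubate it for three hours with or without fresh 10 mM glutathione. After washing, both halves will go into magnesium-free Tris-acetate-EDTA for at least three hours. I also need bare and TEOS-coated barrels in that buffer, so I must fold extra.

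On a gel, only the bare and reduced BTDS barrels should have fallen apart. If the unreduced ones fail too, I will raise dose and time. Leftover silica under the electron microscope would not worry me, since reduction can end protection without stripping everything off.

The case against blending is narrow and comes from crystals, the rate explanation is inferred, and other labs have mixed results. If anyone still wants some TEOS, I will put that blend through the same test before we rely on it.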